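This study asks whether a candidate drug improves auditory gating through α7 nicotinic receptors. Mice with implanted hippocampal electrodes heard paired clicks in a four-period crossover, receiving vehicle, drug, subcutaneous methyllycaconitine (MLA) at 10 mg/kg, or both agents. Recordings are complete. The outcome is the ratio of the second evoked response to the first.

Reversal by MLA will support α7 involvement. Failure to reverse will be reported as inconclusive, because this dose may leave over four-fifths of brain α7 receptors free. In that event, we will repeat the experiment with a blocker selected for near-complete brain occupancy, starting with NS-6740 at 10 mg/kg subcutaneously, alongside blocker-only and reference-agonist controls. Since findings with MLA vary between laboratories, we will measure both blockers' occupancy by radioligand binding in separate, identically dosed mice: 100 × (1 − treated specific binding/vehicle specific binding). Only persistence under confirmed blockade will count against α7.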